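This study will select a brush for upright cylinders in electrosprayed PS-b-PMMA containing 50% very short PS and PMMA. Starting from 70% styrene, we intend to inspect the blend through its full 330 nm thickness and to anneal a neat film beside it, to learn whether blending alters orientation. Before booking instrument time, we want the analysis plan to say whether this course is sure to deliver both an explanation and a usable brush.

The customary approach is to adopt the neat copolymer's neutral brush without checking, and it can give the wrong orientation in such blends. At about this thickness and loading, well-ordered cylinders lie flat on a 69% styrene brush, where the rule predicts upright ones. Our course will reveal the blend's orientation, but it guarantees neither an explanation nor a successful brush.

Orientation in the working blend will be the primary outcome. After the production anneal, we will use GISAXS to sample a large area and cross-sectional SEM to follow domains from substrate to surface. Only vertical order through the whole thickness will count as a pass.

The role of blending will be the secondary outcome. We will spray neat copolymer and a blend of copolymer, PS and PMMA at 2:1:1 by mass, using identical brushes and thicknesses. They will share an oven until the neat film orders. Neat films of this kind can remain poorly ordered after 12 h at 220 °C, so we will probably need a hotter, longer run. We will then image both tops and cleaved edges, and interpret them as follows.

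- If the neat film is vertical and the blend horizontal, blending changes the preferred orientation.
- If both are horizontal, our surfaces or process already favor that orientation.
- If both are vertical, the usual rule holds for our cylinders under those conditions.
- If the neat film remains random beneath its surface, we will report the comparison as inconclusive, however regular its top appears.

Because temperature can itself change orientation, each conclusion will be stated for the anneal that produced it.

An inconclusive comparison will not hold up brush selection, which depends on the blend alone. If the first brush fails, we will test other compositions, and we will order production substrates only for one on which the blend passes.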